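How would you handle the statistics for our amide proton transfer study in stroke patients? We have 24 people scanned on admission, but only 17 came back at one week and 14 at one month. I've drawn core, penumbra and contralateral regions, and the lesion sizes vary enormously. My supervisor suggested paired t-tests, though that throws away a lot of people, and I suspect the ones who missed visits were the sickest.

I'd use a linear mixed model, which keeps all 24 patients. Take one mean APT value per region per visit, then fit region, categorical visit and their interaction, with random intercepts for patient and visit within patient. Add admission NIHSS and log lesion volume as covariates. In R, lme4 and emmeans will do this with REML and Kenward-Roger degrees of freedom. Choose one primary contrast, such as the first week's change in penumbra relative to contralateral tissue, report its confidence interval, and Holm-correct the others.

Register the admission regions to later scans so you follow the same tissue. Don't weight by voxel count, because the largest strokes would dominate, but do check whether excluding tiny, noisy regions changes the result.

The model assumes missed visits are explained by the data you included, which may fail if people deteriorated after admission. Compare baseline severity between returners and nonreturners, and get the reasons from their records, reporting deaths separately. Then run multiple imputation with about 50 datasets, shifting the imputed values progressively toward worse outcomes to see how much it takes to overturn your conclusion.

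Keep your supervisor's paired t-tests for the admission comparisons, where nobody is lost, and as a secondary check on changes. With only 14 people, treat the one-month findings as exploratory.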